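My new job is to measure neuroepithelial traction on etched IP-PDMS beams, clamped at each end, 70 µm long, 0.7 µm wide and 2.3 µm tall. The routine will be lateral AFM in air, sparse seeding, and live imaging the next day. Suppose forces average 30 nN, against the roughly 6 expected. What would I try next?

An entire average shifted severalfold points me to the multiplier that all readings share, and mine would come from conditions unlike the assay's. A thin, tethered structure can carry stress that stiffens it in one environment and eases in another.

I can't be sure of that mechanism here, but I do know that wetting alone softens these beams about sixfold. That would account for nearly the whole excess, and I'd be calling ordinary cells hypercontractile. Switching to theory would overshoot the other way, because the wet beams are three to eight times stiffer than unstressed models suggest.

I'd divide by six as a labelled stopgap, then redo the midspan AFM curves in liquid, with a cantilever near 0.002 N/m and deflections as large as the cells'. A next-day repeat in warm medium should barely differ. Then I'd reconvert the same images from the wet curves, leaving model factors out.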